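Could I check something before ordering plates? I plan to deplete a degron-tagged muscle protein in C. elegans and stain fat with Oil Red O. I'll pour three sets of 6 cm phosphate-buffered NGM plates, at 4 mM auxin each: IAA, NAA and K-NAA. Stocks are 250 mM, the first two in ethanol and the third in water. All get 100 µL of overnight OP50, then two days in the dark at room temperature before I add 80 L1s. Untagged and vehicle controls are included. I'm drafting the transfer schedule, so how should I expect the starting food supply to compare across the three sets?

Your plates receive equal inocula, but most of the food will come from two days of growth, so the question is whether OP50 grows equally on them. Diluting 250 mM stocks to 4 mM puts 1.6% ethanol in the IAA and NAA sets. That alone should affect E. coli only modestly, and your vehicle controls cover it. Auxin breakdown should also be minor over two days in darkness.

The chemical form matters more. IAA and NAA are free acids, whereas K-NAA is already neutralized. Standard NGM contains about 25 mM phosphate, which sounds ample, but at pH 6 only around 3 mM is in the form that can accept a proton. Adding 4 mM acid is enough to use most of that reserve. Allowing for some help from peptone, I would estimate that the two free-acid sets fall to roughly pH 5 to 5.5, while K-NAA stays near 6.

OP50 can tolerate that acidity by itself, but lower pH also increases the uncharged auxin that crosses membranes and burdens the cytoplasm. With pKa values near 4.75 for IAA and 4.2 for NAA, plates at pH 5.3 would contain about 0.9 mM and 0.3 mM uncharged acid, respectively. K-NAA at pH 6 would contain only about 0.06 mM. Thus even the two NAA sets need not grow matching lawns. Eighty L1s eat little initially, but their demand climbs steeply around L4 and adulthood, when a thin lawn could alter Oil Red O staining. Untagged worms would reveal that effect without preventing it.

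I would expect the most food on K-NAA, probably less on NAA, and the least on IAA. I am fairly confident about the two extremes and less sure where NAA falls between them. Draft one transfer schedule for all sets, paced by the IAA plates. As the one precaution against unequal feeding, seed every set with the same generous amount of concentrated, pregrown OP50, so the supply depends little on growth on the agar.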